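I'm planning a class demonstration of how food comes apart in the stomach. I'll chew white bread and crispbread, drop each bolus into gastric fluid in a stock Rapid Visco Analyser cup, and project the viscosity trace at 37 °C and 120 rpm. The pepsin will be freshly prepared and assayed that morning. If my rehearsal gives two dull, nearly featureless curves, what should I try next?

Best answer: Most people would blame dead enzyme, but your assay covers that. Look instead at how you are asking a stirrer to break something that is free to move with it. A clump suspended in thin fluid can go round and round intact, probably because a smooth container gives it nothing to be pushed against.

Your boluses may do just that. Their breakdown would be delayed, and the curves would say little about the digest, so the class could wrongly decide that the two foods behave alike. Stop the rehearsal and see whether a lump is sitting on the paddle, since a quiet trace can't tell you.

The next thing to try is three plastic baffles, each 1 × 1 × 50 mm, stuck vertically inside the cup, 120° apart, with an attachment that withstands warm acid. Use the normal, untrimmed paddle, which should clear them by about 1 mm, and make sure it spins freely. Project the raw readings at one per second. The baseline typically drops over the first five minutes, with sharp spikes above it that probably come from pieces catching in the gap. Have students note when those stop, anywhere from about 20 to 90 minutes depending on the food, as a rough sign of disintegration.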